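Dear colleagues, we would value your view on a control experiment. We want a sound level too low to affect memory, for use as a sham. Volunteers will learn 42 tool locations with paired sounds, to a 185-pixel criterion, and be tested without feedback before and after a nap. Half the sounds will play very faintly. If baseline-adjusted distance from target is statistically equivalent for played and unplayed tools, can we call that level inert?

Thank you for sending this. You hope to show that a memory is untouched by measuring only its correctness, after training that leaves considerable room for error. Under those conditions, people hold on to their own imperfect answers. Reactivation probably preserves those answers, so stability can change considerably while correctness changes little.

Suppose that the faint sounds do work. A played tool stays 96 pixels off target, while an unplayed one with the same start shifts 28 pixels sideways and ends 100 off. That 4-pixel gap could sit comfortably inside your equivalence bounds, and baseline adjustment won't expose the shift, since it ignores direction. You would then carry an active sham into later experiments.

We suggest requiring equivalence on two scores: how far each tool's post-nap placement lies from its pre-nap placement, and how far it lies from the target. Set both bounds in advance, with the first as your test of stabilization. Exclude probable pre-nap guesses and match the sets on baseline error. Before unblinding, check that the first distance averages less than the second for most volunteers. If it doesn't, rely on target error. If it does, accept the sham only when played and unplayed tools are equivalent in movement as well as accuracy.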